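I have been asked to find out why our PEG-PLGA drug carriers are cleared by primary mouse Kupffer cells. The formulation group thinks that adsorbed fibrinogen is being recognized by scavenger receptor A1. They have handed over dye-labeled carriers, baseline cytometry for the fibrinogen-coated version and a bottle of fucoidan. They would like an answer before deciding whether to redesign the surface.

I should measure fucoidan's effect on uncoated carriers alongside its effect on coated ones. At saturation it can boost uptake of protein-free polymersomes in serum-free RAW 264.7 cells. If that happens here, the boost could cancel real inhibition, and I would wrongly dismiss the receptor. The evidence covers only one cell line and polymer family, so I cannot borrow a correction.

That means four conditions on washed cells without serum: uncoated and coated, each with vehicle or fucoidan. I'll titrate both carriers' responses up to saturation, watching viability and surface receptor levels, since a negative at low dose would tell me little.

For each cell isolation, I'll subtract the matching autofluorescence and divide the fucoidan median by the vehicle median. Then I'll test whether coating and treatment interact on log fluorescence.

If uncoated uptake climbs while coated uptake drops, fibrinogen recognition is supported. A flat coated response beside that climb could be masked blockade, whereas matching climbs give no evidence of recognition. I'll want confirmation with a blocking antibody before anyone reformulates.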